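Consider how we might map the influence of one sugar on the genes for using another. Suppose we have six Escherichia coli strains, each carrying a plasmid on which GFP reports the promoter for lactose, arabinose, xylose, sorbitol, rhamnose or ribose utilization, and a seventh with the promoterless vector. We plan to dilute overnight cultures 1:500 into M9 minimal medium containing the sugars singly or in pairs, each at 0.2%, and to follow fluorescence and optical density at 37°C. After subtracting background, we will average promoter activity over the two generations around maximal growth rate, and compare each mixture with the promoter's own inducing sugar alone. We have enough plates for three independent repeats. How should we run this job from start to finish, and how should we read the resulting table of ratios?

Because GFP is stable, its rate of accumulation divided by optical density measures promoter activity. Each promoter responds to its own sugar, so we might wonder whether incomplete induction could distort the comparison. However, 0.2% is roughly 6–13 mM, far above what these uptake systems generally need, and most remains at mid-exponential growth. Each ratio also compares the same promoter at the same supplied inducer concentration. If the second sugar blocks inducer entry, that is part of the influence we want to measure.

We therefore grow all seven strains overnight with plasmid selection and dilute them into the six single sugars and 15 pairs. That takes 147 wells plus blanks, or two 96-well plates per repeat, keeping each reporter with its reference and matching promoterless wells. We shake at 37°C, limit evaporation, read about every ten minutes and repeat on three days.

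After subtracting medium absorbance and promoterless fluorescence at matched density, we calculate activity, average over the chosen two generations and divide by that day's own-sugar value. We tabulate means and spread, with promoters as rows and added sugars as columns.

A ratio near one means little influence, well below one means suppression, and above one means enhancement. Reciprocal entries reveal preference: if lactose suppresses the xylose promoter while xylose spares the lactose promoter, lactose dominates. Two high entries indicate co-expression, and consistent dominance across pairs gives us the hierarchy.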